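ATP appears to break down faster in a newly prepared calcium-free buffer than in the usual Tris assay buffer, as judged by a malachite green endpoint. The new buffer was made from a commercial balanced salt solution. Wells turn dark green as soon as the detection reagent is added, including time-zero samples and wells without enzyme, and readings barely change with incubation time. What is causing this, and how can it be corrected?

The cause is almost certainly phosphate in the balanced salt solution. Calcium-free versions still contain it, at roughly 0.8 mM in Hanks', 1 mM in Earle's and 10 mM in Dulbecco's PBS, whereas malachite green assays typically top out around 40 to 100 µM. The reagent is saturated before the reaction starts, so these readings say nothing about ATP breakdown.

To confirm it, add reagent to water, each buffer alone, and each buffer plus ATP. If the new buffer turns green by itself, you have your answer. Colour only after adding ATP would instead indicate a degraded stock that needs replacing. If the buffer turns green but its formulation lists no phosphate, suspect detergent residue or contaminated water and remake it in fresh plasticware.

For the next run:

- Use your usual Tris buffer with the calcium omitted. If you need physiological salts, try 20 mM HEPES, 140 mM NaCl, 5 mM KCl and 1 mM magnesium chloride, pH 7.4.
- Compare with and without calcium in that same base. For strictly calcium-free conditions, add 0.5 to 1 mM EGTA, which largely spares magnesium.
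- Remove phosphate from the sample too, by washing cells in the new recipe or desalting enzyme stored in PBS.
- Prepare phosphate standards, around 0 to 40 µM, in each buffer, and include time-zero and no-enzyme wells.
- Start near 100 µM ATP and aim for no more than 10 to 20% hydrolysis, which keeps the signal in range and the rate roughly linear.
- Read every well at the same interval after adding reagent, because its acid slowly hydrolyses ATP.

Subtracting the blank won't rescue saturated readings, and dilution shrinks your signal along with the background, so the experiment needs repeating. If you must keep the commercial solution, measure remaining ATP by luciferase, with standards in the same buffer, or use HPLC if you also want to see ADP and AMP.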